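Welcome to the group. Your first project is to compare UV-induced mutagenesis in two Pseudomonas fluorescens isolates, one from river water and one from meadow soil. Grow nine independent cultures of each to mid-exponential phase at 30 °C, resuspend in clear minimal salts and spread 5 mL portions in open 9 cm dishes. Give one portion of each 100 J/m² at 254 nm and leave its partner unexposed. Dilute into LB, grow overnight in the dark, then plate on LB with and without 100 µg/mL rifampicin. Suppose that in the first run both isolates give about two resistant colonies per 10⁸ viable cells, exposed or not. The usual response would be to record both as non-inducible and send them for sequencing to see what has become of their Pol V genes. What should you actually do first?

Two resistant colonies per 10⁸ cells is a plausible spontaneous frequency, so the rifampicin selection appears to work. Overnight growth should allow mutations to be fixed and expressed, and darkness limits photoreactivation. The medium is clear, the dishes are open and the liquid is only about 0.8 mm deep, so wholesale shielding is unlikely at ordinary mid-exponential densities. Nine cultures guard against a misleading jackpot, but they would all share any fault in the dose.

The dose has opposing effects. More UV produces more mutations per survivor, but leaves fewer survivors to carry them. Pseudomonads are often quite UV-sensitive, and 100 J/m² could well lie beyond the useful range. As an illustration only, if 10⁸ cells were transferred and one in 10⁴ survived, the culture would restart from 10⁴ cells. Even a strongly induced frequency of one per million would then put an induced mutant in only about one culture in a hundred. The rest would regrow and accumulate spontaneous mutants, ending up much like the controls.

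The protocol cannot reveal this, because viable cells are counted only after overnight growth, which can conceal even severe killing. Nor would it reveal the opposite fault, a weak lamp delivering too little. Excessive killing is a risk inferred from the dose, and both isolates might truly be non-inducible, since Pol V genes are patchily distributed in Pseudomonas. Sequencing would not distinguish these explanations, however, because finding or missing those genes would not show that the assay could detect induction.

The first step is therefore a survival curve for each isolate, at about 0, 5, 10, 20, 50 and 100 J/m², plating immediately after exposure and before any outgrowth. The mutagenesis should then be repeated at a dose leaving roughly 10% alive, carrying at least 10⁸ survivors into LB. Confidence is high that the first run alone cannot justify recording either isolate as non-inducible, so sequencing should wait.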